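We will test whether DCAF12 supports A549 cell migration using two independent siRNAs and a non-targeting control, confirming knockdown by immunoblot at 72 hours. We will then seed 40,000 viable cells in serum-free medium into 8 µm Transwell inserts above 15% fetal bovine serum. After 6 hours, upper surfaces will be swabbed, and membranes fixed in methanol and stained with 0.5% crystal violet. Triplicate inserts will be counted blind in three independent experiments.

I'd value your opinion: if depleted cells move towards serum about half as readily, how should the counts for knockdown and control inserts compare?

The number of cells beneath the membrane depends on how many were loaded and how readily they cross. Could slower division or cell death after DCAF12 depletion distort that count? Seeding equal numbers of viable cells removes differences accumulated during the 72-hour knockdown. A549 cells double roughly once a day, so even complete arrest against normally dividing controls would lower counts by only about 15% over 6 hours, and probably less after seeding without serum. For death to mimic a twofold effect, about half the cells that were viable at seeding would have to be lost or disabled within those few hours, and nothing here suggests that.

Two independent siRNAs, confirmed depletion and blind counting make this a sound comparison, with the three experiments serving as the replicates.

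Knockdown inserts should show about half as many stained cells on the underside as controls, for both siRNAs if they deplete similarly. A control averaging 100 cells per field would correspond to roughly 50 after knockdown.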